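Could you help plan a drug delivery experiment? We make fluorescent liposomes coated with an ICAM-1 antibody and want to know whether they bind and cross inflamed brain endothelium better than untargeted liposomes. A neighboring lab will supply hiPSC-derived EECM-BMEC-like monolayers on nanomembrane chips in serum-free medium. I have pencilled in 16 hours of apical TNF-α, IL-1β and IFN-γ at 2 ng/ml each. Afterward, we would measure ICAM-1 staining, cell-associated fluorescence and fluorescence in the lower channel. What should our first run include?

The usual approach borrows a ng/ml dose from other endothelial cultures, but that can be a hundredfold or more too high for these cells. They can be lost at just 50 to 100 pg/ml of each cytokine. Liposomes reaching the lower channel through bare membrane would then look like successful delivery. Spend your first run finding a dose that leaves the layer whole.

1. Treat chips apically for 16 hours with 0, 1, 10, 25, 50 or 100 pg/ml of each cytokine in your intended medium.
2. Establish coverage before anything else. Examine the full live membrane under phase contrast, recording gaps as smaller or larger than a cell.
3. Test for invisible leaks with one hour of lucifer yellow. System permeability is Ps = Ct·V/(Ci·t·A), with collected concentration Ct, collected volume V, input concentration Ci, time t and membrane area A. Measure coated, cell-free chips to get Pm, and obtain the endothelial value from 1/Pe = 1/Ps − 1/Pm.
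4. Grade each chip as tight up to 0.6, leaky from 0.6 to 1.5, or disrupted above 1.5, all in 10⁻³ cm/min. Resting controls should be around 0.4. Keep chips too damaged to measure in your tally.
5. Express ICAM-1 relative to same-day controls, with nuclear counts beside it.
6. Choose a dose that raises ICAM-1 while preserving coverage, probably around 10 pg/ml. At 25 pg/ml you may roughly double your target, but expect most barriers to fail.

Then compare the liposomes at that dose, stimulating the same side and checking coverage on every chip. Even 10 pg/ml can cause mild leakage, so run both formulations on resting and stimulated layers. These dose ranges rest on one stem cell line and platform, so let your own pilot decide.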